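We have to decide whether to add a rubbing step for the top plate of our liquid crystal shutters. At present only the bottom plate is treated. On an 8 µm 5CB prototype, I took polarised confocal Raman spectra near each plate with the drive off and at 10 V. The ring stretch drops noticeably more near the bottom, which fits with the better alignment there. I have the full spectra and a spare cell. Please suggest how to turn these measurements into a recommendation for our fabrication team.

Hold the recommendation until you know whether the two regions really respond differently. Your explanation is plausible, but optics can produce the same pattern. As the molecules turn, the refractive index changes, displacing and deforming the focal volume. Collection therefore changes by a different amount at each plate, and this can supply most of the gap even when some alignment difference exists.

Begin with the saved spectra. Measure the ring stretch near 1605 cm⁻¹, called S, and the polarisation-insensitive 5CB band at 625 cm⁻¹, called N. Use the data polarised along the rubbing direction. At each plate, work out

R = (S_off/N_off)/(S_on/N_on).

Both bands experience the same focus change, so dividing within each spectrum removes the optical factor, N_off/N_on. Carry the noise of both bands into the error bars, since the weaker reference may dominate them.

Next, validate the measurement. On a uniformly aligned, untwisted sample, turn the polarisation and confirm that N holds steady as S rises and falls. An orientation-dependent N would invalidate the correction. On the driven prototype, look for matching spectra at 0° and 90°, which indicate alignment along the beam.

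Make sure you can distinguish the two regions, too. Millimetre-thick glass can blur the focus over more than your whole gap, so use a coverslip window and a pinhole around 25 µm. If the interface position is uncertain, build a test cell with roughly 1 mM [Fe(bipy)₃](BArF)₂ in a 0.5 µm PMMA alignment layer. With 532 nm excitation, its 1486 cm⁻¹ band peaks at that interface. Use it only to follow the focus.

Then decide. If R differs beyond its uncertainty, you have grounds to try a rubbed top plate. If the gap disappears, the unequal drops were optical and do not justify the extra step, although an unresolved anchored layer remains possible. Compare field-off S/N separately, because poorer resting alignment could be its own reason to rub.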